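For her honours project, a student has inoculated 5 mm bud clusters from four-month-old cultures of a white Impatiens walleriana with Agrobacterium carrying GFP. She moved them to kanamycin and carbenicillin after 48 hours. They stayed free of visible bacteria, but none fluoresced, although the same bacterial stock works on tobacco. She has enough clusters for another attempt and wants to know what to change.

Extend co-culture to six days on nearly dry filter paper.

**Why change the duration first?** These clusters give little or no expression after two or three days, whereas six or seven gives roughly 30%.

**What prevents overgrowth meanwhile?** Low moisture restrains Agrobacterium for up to ten days. Use agar-free paper with about 40 µL of inoculation medium per 100 mm dish, at 24°C in darkness.

**Is six certain to be best?** No, the evidence is limited. Compare three, five, six, seven and nine days, choosing the shortest with near-maximal expression and healthy regeneration.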